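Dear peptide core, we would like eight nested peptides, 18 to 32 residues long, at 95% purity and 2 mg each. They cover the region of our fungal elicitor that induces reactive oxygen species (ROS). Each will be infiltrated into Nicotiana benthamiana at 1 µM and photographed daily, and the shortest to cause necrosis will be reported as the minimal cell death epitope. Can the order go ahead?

Your design treats every failure as proof that a necessary residue has been removed. Yet synthesis also takes away the rest of the molecule, and a short chain on its own can fail with all the necessary residues present. Faster degradation or a loss of shape could account for this, although both remain conjectures.

In your series, each such failure would push the apparent boundary outward. You could publish too long an epitope, or get no necrosis and decide that ROS and death depend on different regions.

In at least one fungal elicitor family, free peptides can induce ROS without killing, while the same segment is lethal at 1 µM when carried on His-tagged maltose-binding protein (MBP). We therefore suggest ordering these peptides for ROS work, and making the necrosis series in E. coli with an N-terminal His-MBP. Include the core, the core with four native residues on each side, and stepwise truncations. Purify on nickel resin and do not cleave.

Titrate the full-length protein from about 1 nM to 1.5 µM, then apply all fusions at one molarity well above its half-maximal dose. Put identically purified MBP and the full-length fusion on each leaf, and compare the core in both formats. If the synthetic core kills reliably, you can map with peptides after all. Otherwise, count a segment as inactive only when its intact fusion repeatedly looks like MBP while a longer one kills.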